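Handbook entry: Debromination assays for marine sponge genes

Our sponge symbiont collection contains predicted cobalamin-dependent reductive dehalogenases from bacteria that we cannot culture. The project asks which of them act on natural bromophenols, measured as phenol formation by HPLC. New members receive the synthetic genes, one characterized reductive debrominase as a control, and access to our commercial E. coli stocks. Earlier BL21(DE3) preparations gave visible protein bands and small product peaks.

1. Start with the control under trc in DH5α, which can substantially outperform BL21(DE3). If an engineered iron-sulfur assembly strain becomes available, give it priority.
2. Include pRSFDuet carrying btuCEDFB for B12 import. This high-copy T7 plasmid can roughly double activity without T7 polymerase, so it should not dictate your host.
3. Shake in rich medium. Supply 1 µM hydroxocobalamin at OD600 0.4–0.6, because E. coli cannot make cobalamin from scratch.
4. At 0.8–1.0, chill, purge with nitrogen and add iron and cysteine for cluster assembly. Induce overnight at 15 °C with 1 mM IPTG. Exclude oxygen thereafter to protect the clusters.
5. Measure phenol per amount of cells using titanium(III) citrate and methyl viologen, since bands include inactive protein. Support for these choices is limited, so test both hosts with matching plasmids and include an empty helper vector.
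6. Screen unknowns only afterward, because weak systems miss substrates.
7. Determine moles of cobalt per mole of each purified enzyme, since loading varies widely. Divide specific activity by this fraction before comparing enzymes.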